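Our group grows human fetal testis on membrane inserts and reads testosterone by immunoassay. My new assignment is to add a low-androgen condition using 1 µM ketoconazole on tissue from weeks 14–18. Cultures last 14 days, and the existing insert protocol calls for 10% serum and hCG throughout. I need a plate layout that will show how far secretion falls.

Changing the support or the detector does not change Leydig cell biology. If hCG pushes production past a partial block, my immunoassay will have little difference to find. I will therefore use gonadotropin-free medium for the vehicle and ketoconazole wells, both at 0.1% DMSO, and reserve 1 IU/mL hCG for separate stimulation wells. Every fetus contributes to all three.

Second-trimester tissue makes testosterone without that help, though inserts dilute it more than drops do. I must check assay sensitivity, and check cross-reactivity against LC-MS/MS. Complete medium changes every 48 hours will give me one 14-day pool per insert. I will compute 100 × (1 − treated/matched vehicle mean), pair by fetus, and look for a fall of roughly a third. Anything much weaker needs a dose pilot with tissue health checks.

Not every lab sees masking, and no hCG dose is known to avoid it. My first plate will cross drug and vehicle with hCG present and absent. The hormone returns only if suppression survives it.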